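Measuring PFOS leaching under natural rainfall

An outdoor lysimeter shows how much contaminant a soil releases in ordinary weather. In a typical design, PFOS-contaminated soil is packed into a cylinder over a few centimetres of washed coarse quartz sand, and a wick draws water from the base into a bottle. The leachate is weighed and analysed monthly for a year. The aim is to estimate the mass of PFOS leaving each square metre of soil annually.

Size the sand against the expected drainage before building. Quartz sorbs little PFOS, but drained sand contains air-water interfaces that store it, so the bottle can miss much of what the soil releases.

The drainage needed for breakthrough is D = L(θ + KA), where L is bed thickness, θ is volumetric water content, K is the interfacial partition coefficient and A is interfacial area per volume. For drained coarse sand and PFOS below about 1 mg/L, start with θ = 0.07, K = 0.15 cm and A = 43 cm⁻¹. Each centimetre then costs roughly 65 mm of drainage, so 5 cm can consume a year's recharge. The evidence for these values is limited, so also try K from 0.03 to 0.6 cm.

Keep D below about a tenth of expected drainage, or rest the soil on fine stainless mesh over a perforated plate. The mesh design is untested. Check either assembly by comparing PFOS with a conservative tracer under realistic unsaturated flow. Afterwards, extract any underlayer with its pore water and include it in the mass balance.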